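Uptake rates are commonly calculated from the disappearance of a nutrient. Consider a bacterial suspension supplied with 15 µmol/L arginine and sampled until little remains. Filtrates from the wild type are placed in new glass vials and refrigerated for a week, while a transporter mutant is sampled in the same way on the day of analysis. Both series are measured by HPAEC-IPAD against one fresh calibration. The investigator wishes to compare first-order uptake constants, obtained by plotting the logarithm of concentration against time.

A logarithmic plot is sensitive to any constant added to the concentrations. Here such a constant is likely, because untreated glass yields a peak that merges with weakly retained arginine. It amounts to roughly 0.5 µmol/L initially and 2–3 µmol/L after a week of cold storage. Fresh calibration leaves the increase uncorrected. The stored series therefore flattens toward a false plateau, making the wild type look slower and potentially hiding the mutant's defect.

Before fitting, inject pure water from the same vial lot, both newly dispensed and held for the full week. This is necessary because the quoted magnitudes are poorly established. Convert each peak to apparent arginine, b. A true concentration C is inflated by about 100 × b/C percent, so only points above 20b are good to 5%. With b near 2.5 µmol/L, no point in this experiment qualifies.

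In that event, repeat the sampling with polypropylene vials for filtrates, standards, and blanks. Then fit ln C = ln C₀ − kt, using only points within the verified calibration range.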